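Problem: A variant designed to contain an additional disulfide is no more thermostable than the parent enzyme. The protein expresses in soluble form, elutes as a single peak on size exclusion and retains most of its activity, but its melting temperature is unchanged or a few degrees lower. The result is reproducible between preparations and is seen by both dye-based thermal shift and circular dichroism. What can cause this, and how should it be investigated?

The likeliest explanations are that the disulfide has not formed, or that it has formed but costs as much stability as it provides. Establish the oxidation state first, using Ellman's assay in 6 M guanidine with the parent as a control, and measure melting with and without reductant.

Two extra free thiols indicate an unformed bond, which is common after cytoplasmic expression. Remove reductant and incubate overnight at pH 8 to 8.5 with 1 mM each of oxidized and reduced glutathione, adding mild denaturant for buried sites. Alternatively, express in SHuffle or the periplasm.

If the bond is present and reduction lowers the melting temperature, the crosslink helps, but the substitutions have probably cost packing or hydrogen bonds. Single mutants can identify the costly change. If confirmed reduction has no effect or stabilizes the protein, suspect strain or a site outside the region that initiates unfolding. Where native cysteines exist, exclude mispairing by nonreducing peptide mapping after alkylation.

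Check reversibility too, since aggregation can govern the apparent melting temperature. Residual activity after timed heating may reveal a benefit that the melt misses.

If a correctly formed bond still gives nothing, screen five to ten new pairs, favouring flexible regions, good geometry and residues well separated in sequence, away from the active site. Many designed disulfides fail to stabilize.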